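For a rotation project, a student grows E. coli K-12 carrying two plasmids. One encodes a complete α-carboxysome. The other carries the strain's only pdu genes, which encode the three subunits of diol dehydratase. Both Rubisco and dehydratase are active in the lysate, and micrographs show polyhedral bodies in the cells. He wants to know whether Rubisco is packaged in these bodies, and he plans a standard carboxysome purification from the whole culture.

The second plasmid supplies a Pdu enzyme but no Pdu shell proteins, so these cells can build only one kind of compartment.

**1. When would a single purification be misleading?**

It can mislead when cells assemble both α-carboxysomes and Pdu compartments. The procedure for either can miss the other despite their similar size, so such cultures are divided and purified both ways. Here there is no second compartment population to lose.

**2. How should he proceed?**

He should follow his plan. He sonicates washed cells in the usual TEMB buffer with 10% CelLytic B and protease inhibitors, removes debris at 12,000 × g, and pellets particles at 47,000 × g. He then spins the resuspended material through 10–50% sucrose at 105,000 × g for 30 minutes.

**3. What would support packaging of Rubisco?**

Rubisco activity should peak with carboxysome shell protein, probably near 40% sucrose, and electron microscopy should show intact, filled particles in that fraction. He can interpret those observations in the ordinary way.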